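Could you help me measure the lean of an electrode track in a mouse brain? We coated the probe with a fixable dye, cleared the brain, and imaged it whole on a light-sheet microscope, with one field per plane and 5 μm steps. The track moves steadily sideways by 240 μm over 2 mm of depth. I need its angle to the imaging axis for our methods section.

The usual approach fits a line through the track centres, and its flaw is that displaced planes can masquerade as tilt. That matters when a block is repeatedly cut and its planes are stitched separately. Offsets can then accumulate to a few hundred microns, and you need embedded spherical beads to measure them.

Your brain stayed whole and each plane is a single field, so neither source applies. Go ahead and fit the line in calibrated coordinates. Your figures give arctan(240/2000), or about 6.8° from the imaging axis.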